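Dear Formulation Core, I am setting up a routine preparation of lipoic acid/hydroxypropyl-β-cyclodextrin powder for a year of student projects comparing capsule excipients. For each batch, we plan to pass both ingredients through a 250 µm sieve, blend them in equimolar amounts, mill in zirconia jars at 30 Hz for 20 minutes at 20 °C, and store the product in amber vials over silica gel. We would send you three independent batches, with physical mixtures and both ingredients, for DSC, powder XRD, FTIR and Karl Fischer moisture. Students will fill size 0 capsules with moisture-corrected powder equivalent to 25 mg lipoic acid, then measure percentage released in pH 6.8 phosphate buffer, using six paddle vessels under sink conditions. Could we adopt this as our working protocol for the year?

Capsule capacity is easily checked. A 25 mg dose of lipoic acid is about 0.12 mmol, requiring roughly 170 to 185 mg of cyclodextrin, so the powder should fit a size 0 shell with room for excipients. The acid is largely ionised at pH 6.8, making sink conditions realistic. Silica gel and Karl Fischer correction address the hygroscopic carrier, amber vials limit photolysis, and zirconia minimises reactive metal contamination.

The less routine question is whether lipoic acid survives milling. Its strained five-membered disulfide ring readily opens to form polymers, especially near its melting point, which is about 60 °C for the racemate and lower for a single enantiomer. A nominal 20 °C does not describe conditions at impact sites during 20 minutes at 30 Hz, and mechanical stress may itself promote disulfide cleavage. Inclusion in cyclodextrin could protect the ring, but the drug starts outside the cavity, so complexation and polymerisation may compete.

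The proposed characterisation would struggle to separate those outcomes. Both could remove the melting endotherm and crystalline diffraction peaks. Both could shift or broaden the carbonyl band, while disulfide vibrations are weak in FTIR and the carrier dominates the spectrum. Three batches could therefore agree and appear successfully complexed while containing less intact drug than intended.

That uncertainty would carry into the student results. Moisture correction establishes dry powder mass, but not lipoic acid content. Polymer could dissolve poorly or slow disintegration, and incomplete release would then be blamed on excipients. Differences between batches, or further change during storage, could distort comparisons across the year.

Substantial loss is plausible, though far from certain, and the present tests could easily miss it. The protocol should be adopted only with one addition: an HPLC assay of intact lipoic acid in each milled batch against its unmilled physical mixture, repeated on stored powder before use. Near-complete recovery would support filling capsules on assayed content, whereas a clear shortfall should disqualify that batch.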